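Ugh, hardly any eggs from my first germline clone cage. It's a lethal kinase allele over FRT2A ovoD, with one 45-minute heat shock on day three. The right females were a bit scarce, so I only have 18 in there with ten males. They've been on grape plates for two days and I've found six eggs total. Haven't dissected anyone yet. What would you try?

I'd heat-shock harder, since a single 45-minute pulse probably made too few clones. Let the parents lay for 24 hours per vial, then give two hours at 37°C on each of two or three consecutive days, starting around day three at 25°C. Use a water bath with the plugs pushed down below the outside waterline so larvae can't crawl away from the heat. Drop to one hour if many die. Set up enough crosses for 50 or more females, and shock a wild-type FRT2A over ovoD control alongside.

Your current females may also just be young or unsettled. Give them fresh yeast paste, a small cage and another two or three quiet days at 25°C, and check the paste for buried eggs. Ten males is plenty, and even six eggs is encouraging, as ovoD1 females without clones lay none.

If laying doesn't pick up, dissect five or six. Mostly tiny ovaries with an occasional normal, yolky ovariole point to poor induction. Plenty of mature eggs means they're holding them, so look at food and cage conditions. Chambers that get beyond the ovoD arrest but degenerate or make abnormal eggs suggest the kinase is needed in oogenesis. Very early arrest looks just like having no clones, which is why the wild-type control matters.

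Before repeating, confirm that the females you select inherit hs-FLP and that your allele is on 3L with FRT2A still present, especially if it's a recent recombinant.

If the control lays well and the mutant still doesn't, suspect the kinase or a second mutation on that arm. An independent allele or a rescue transgene will separate those, and clones against ubi-GFP FRT2A will show where oogenesis fails. To get embryos despite a real requirement, try a weaker allele, or drive an shRNA with maternal alpha-tubulin GAL4, which largely spares the germarium.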